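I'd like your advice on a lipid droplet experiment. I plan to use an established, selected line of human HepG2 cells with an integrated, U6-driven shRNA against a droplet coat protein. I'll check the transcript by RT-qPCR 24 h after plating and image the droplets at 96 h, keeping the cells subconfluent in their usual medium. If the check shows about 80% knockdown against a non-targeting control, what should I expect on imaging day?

Plan on about 80% knockdown at imaging, and keep your schedule. An early reading can mislead in oil-accumulating microbes such as Schizochytrium, where silencing from an integrated hairpin can lose strength as the culture gets older. Your cells are human, and mammalian cells sustain knockdown from integrated shRNAs. The U6 promoter, the four-day experiment and the interest in lipids don't make the microbial finding apply to them.

Plate the knockdown and non-targeting lines together, at the same density and a similar passage number, with parallel wells for RNA and microscopy. At 24 h, normalize the target to your validated reference gene and compare the two lines. At 96 h, stain and image both with identical settings. Repeat this on independent platings, and confirm depletion of the protein by western blot as you normally would, since the percentage describes mRNA.

You have no reason to discount the reading or to add a transgene to prop up silencing. Report the knockdown as measured and go ahead with the imaging.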